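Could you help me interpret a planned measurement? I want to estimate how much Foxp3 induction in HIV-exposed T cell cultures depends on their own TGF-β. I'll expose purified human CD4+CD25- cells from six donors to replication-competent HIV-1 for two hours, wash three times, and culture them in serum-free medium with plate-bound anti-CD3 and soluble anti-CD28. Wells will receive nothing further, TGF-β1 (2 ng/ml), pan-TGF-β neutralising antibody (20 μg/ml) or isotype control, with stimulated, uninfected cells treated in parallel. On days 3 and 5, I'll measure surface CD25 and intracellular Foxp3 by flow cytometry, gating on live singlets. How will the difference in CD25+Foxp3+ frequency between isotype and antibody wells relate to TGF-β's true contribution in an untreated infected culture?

Human CD4+CD25- cells can transiently express both CD25 and Foxp3 after activation alone, so your gate will contain more than TGF-β-induced regulatory cells. That would matter if you were counting functional Tregs, but the isotype and antibody wells receive identical stimulation, so Foxp3 induction that needs no TGF-β largely subtracts out.

The difference should therefore be a reasonable estimate of endogenous TGF-β's net contribution, including any effects on proliferation and survival. Serum-free medium and three washes leave the cells as the main source of the cytokine. Your antibody, at roughly 130 nM, is in more than thousandfold molar excess over even 2 ng/ml TGF-β1, which should be ample for five days.

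Provided the isotype wells match the untreated ones, calculate isotype minus antibody for each donor and day, then divide by the isotype value. For example, 20% falling to 8% would mean that about 60% of the CD25+Foxp3+ frequency depends on TGF-β. The same calculation in uninfected cells will tell you whether HIV exposure changes that dependence.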